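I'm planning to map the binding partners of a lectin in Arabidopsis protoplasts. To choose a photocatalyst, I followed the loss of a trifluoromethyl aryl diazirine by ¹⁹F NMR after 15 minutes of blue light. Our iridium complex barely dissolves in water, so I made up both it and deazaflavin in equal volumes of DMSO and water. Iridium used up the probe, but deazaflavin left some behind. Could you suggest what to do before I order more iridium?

Hold the order until you have measured deazaflavin in buffer. When illuminated, it turns DMSO into dimethyl sulfone, and that chemistry speeds its own destruction. The mixture you chose to suit iridium therefore handicaps deazaflavin in a way that your protoplast medium will not.

First, put 980 µL of PBS at pH 7.4 in each vial. Add 10 µL of 10 mM diazirine, followed by 10 µL of 1 mM deazaflavin, both from DMSO stocks. You now have 100 µM probe, 10 µM catalyst and just 2% DMSO. This is the essential change.

Prepare iridium at the same concentrations in your original solvent. If material allows, also swap the solvents, and rely mainly on the aqueous results. For a direct comparison in PBS, use a water-soluble iridium analogue.

Seal the vials and bubble argon through them for 10 minutes to remove oxygen, which competes for the excited catalyst. Illuminate separate vials at 450 nm for 1, 2, 5 and 15 minutes, keeping a dark control for each mixture. Deazaflavin may finish within a few minutes in buffer, so you need the early points.

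Next, add 4-(trifluoromethyl)benzoic acid to 100 µM and acquire the fluorine spectra. Divide the diazirine integral, near −64.2 ppm, by the standard integral, near −61.4 ppm, to obtain R. With R₀ from the dark control, percentage conversion is 100 × (1 − R/R₀).

If a reaction levels off, compare the catalyst's absorption before and after illumination and look for the sulfone near 3.1 ppm by proton NMR. Evidence on the size of the DMSO penalty is thin, so let your own solvent comparison guide you.

Finally, label a protein in aerated buffer, where iridium may still give more signal. For labelling inside the protoplasts, also check toxicity and conversion with 10 mM glutathione present.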